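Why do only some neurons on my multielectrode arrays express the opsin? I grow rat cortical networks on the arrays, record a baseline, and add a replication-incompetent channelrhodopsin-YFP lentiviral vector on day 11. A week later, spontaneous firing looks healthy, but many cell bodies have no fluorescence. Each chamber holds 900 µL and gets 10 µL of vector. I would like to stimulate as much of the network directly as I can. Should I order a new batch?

Patchy expression like this can arise when neurons lay down a hyaluronan-rich matrix before the vector arrives. Its pores can be too small for the particles, leaving perfectly transducible cells dark. A new batch would face the same obstacle.

Try loosening the matrix with bovine testicular hyaluronidase, dissolved that day at 90 U/mL in complete medium. Keep 590 µL of conditioned medium in the chamber, add 300 µL of warmed enzyme and your 10 µL of vector, and mix gently. Leave everything in place for two days or longer, then feed normally and assess expression at one week. The resulting 30 U/mL generally improves coverage without measurable extra death, whereas 100 U/mL can do damage.

Evidence is sparse, so pilot 0, 10 and 30 U/mL, checking viability and YFP among NeuN-positive cells on matching coverslips. Hyaluronan also influences synapses, so compare firing on treated and untreated arrays. Lower or drop the enzyme if activity changes, treat all experimental groups alike, and avoid it for work requiring intact perineuronal nets.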